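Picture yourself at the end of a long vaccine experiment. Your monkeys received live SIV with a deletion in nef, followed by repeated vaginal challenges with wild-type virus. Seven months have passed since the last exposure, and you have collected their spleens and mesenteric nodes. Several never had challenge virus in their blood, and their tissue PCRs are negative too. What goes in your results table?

You may want to write "uninfected". But a monkey that caught the virus and contained it can give those same results. So ask what the challenge virus makes that the vaccine cannot. It makes full-length Nef, and you can look for that in two ways.

First, ask whether node T cells remember it. Give them overlapping Nef peptides for about 14 hours, with costimulation and a secretion inhibitor, then count cytokine producers and subtract the medium-only percentage. Leave out every peptide the vaccine could encode. If the vaccine has repaired its deletion, the logic fails.

Second, stain spleen with an antibody specific to wild-type Nef, and read it blind against controls. Do both tests, because memory may remain when the protein has gone.

Now your table has three main rows: overt superinfection, probable controlled or cleared infection, and no evidence of infection. Reproducible traces without viraemia belong in the middle.

This rests on little evidence, so run unchallenged vaccinees to see your false positives. And remember that traces do not prove replication, nor negatives sterilising immunity.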